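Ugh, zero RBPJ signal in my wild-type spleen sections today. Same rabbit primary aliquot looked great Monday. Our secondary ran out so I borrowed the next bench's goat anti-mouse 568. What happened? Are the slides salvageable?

The borrowed secondary is the problem: anti-mouse won't detect your rabbit primary. The slides are very likely fine, since the primary should still be bound as long as the sections haven't dried out. Keep them at 4°C in the dark, in PBS if unmounted, until you find an anti-rabbit secondary.

Choose a different color if you can, ideally Alexa Fluor 647. The anti-mouse 568 may have bound endogenous immunoglobulin in the spleen, especially in plasma cells, and that could muddy the same channel.

1. If the slides are coverslipped, peel off any sealant and soak them in PBS until the coverslips slide off. Hardset mountant can take several hours or overnight, and prying will tear the tissue.
2. Wash three times for five minutes in PBS.
3. Block for 30 minutes in 5% normal serum from the new secondary's host species.
4. Add anti-rabbit secondary, preferably cross-adsorbed against mouse, at about 1:500 for an hour at room temperature in the dark.
5. Wash three times, repeat the DAPI and remount.

Try one slide first and look for the nuclear pattern you saw on Monday. Far red is barely visible through the eyepieces, so judge it on the camera or confocal. If it's faint, reapply the primary overnight at 4°C at your usual dilution and repeat the secondary. You shouldn't need another antigen retrieval, which would strip the primary already there.

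If anti-rabbit 568 is all you can get, photograph that channel before restaining so you can tell old background from new signal. The rescued slides should be good for showing which cells are positive, but stain fresh sections together for any intensity comparison.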